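Comparing mutants is meant to reveal which genes work together. In flies, an accepted null for the receptor Draper affects neuronal pruning much less than loss of its ligand, inviting a search for a second receptor. The allele actually leaves some protein, and a true null closes the gap.

Nutrient dependence is meant to stop a parasite from multiplying. Yet one uracil-requiring Toxoplasma strain grows slowly in immunodeficient mice, probably by scavenging traces, and can kill animals intended for long experiments. Both plans go wrong by building on a zero that is really a remainder.

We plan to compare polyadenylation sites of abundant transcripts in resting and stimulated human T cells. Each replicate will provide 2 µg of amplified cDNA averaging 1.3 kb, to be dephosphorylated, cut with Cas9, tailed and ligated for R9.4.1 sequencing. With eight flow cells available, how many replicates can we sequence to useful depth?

This calculation also contains an unmeasured zero, and even weak residual activity counts when its source is abundant. Treated ends stand in for the disabled gene or parasite, and their 3′ hydroxyls for what still works. They apparently ligate to adapters, which idle over half the pores, so we would sacrifice replicates needlessly. Dephosphorylation alone is inadequate, and the untouched group needs its own treatment.

1. Block first with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL at 37 °C for two hours. Inactivate at 75 °C for 20 minutes and purify.
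2. Dephosphorylate, inactivate, and cut with 10 pmol of Cas9-guide complex.
3. Release the ends that Cas9 shields with thermolabile protease, which increases output about fourfold. Inactivate it, then tail and ligate.
4. Run a pilot, in which adapter occupancy should be almost absent.
5. Choose the replicate number from its on-target yield, since small gene panels may give far less than abundant repeats.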